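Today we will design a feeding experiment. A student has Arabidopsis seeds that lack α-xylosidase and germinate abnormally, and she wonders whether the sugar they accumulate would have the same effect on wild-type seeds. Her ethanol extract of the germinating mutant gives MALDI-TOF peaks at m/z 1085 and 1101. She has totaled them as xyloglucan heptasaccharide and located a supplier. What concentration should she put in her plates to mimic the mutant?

A dose calculated from that total could be too high, and it could leave out a major compound altogether. She has assumed that 1101 is the potassium adduct. But exchanging sodium for potassium adds 15.974 Da, gaining oxygen adds 15.995 Da, and her instrument cannot resolve the difference. In seeds like hers, oxidation can be substantial.

So before ordering, she takes the extract to high-resolution LC-MS/MS in negative mode, where she can measure ions without any metal attached. She looks for 1061.341, the unmodified sugar, and 1077.336, its oxidized partner. Then she fragments the partner. An ordinary 4-substituted reducing-end hexose sheds 120 Da across its ring. If hers sheds 136 Da, leaving 941, that residue carries the extra oxygen. A clean standard processed beside the seeds tells her whether handling put it there.

Only now can she choose doses, calibrating each form against its own standard because their responses may differ. Nobody yet knows what the oxidized form does, so feeding the unmodified sugar alone may test only part of her idea.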